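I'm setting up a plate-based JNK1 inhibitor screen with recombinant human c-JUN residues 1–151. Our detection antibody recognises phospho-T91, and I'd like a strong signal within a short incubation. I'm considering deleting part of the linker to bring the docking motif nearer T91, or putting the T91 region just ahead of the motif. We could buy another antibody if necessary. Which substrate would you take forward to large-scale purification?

I wouldn't scale up either yet. In purified c-JUN, T91 stays slow when the docking motif is brought nearer, and sites ahead of the motif are strongly suppressed. The simplest route to an early signal is a validated phospho-S63 or phospho-S73 antibody with your existing protein.

Findings on sequence versus position do vary among laboratories, so check before committing. Make a small batch with the serine and threonine segments interchanged, flanks intact and all sites downstream. Run time courses on it and the original under your screening conditions, with antibodies validated on both.

Why does T91 lag even when it's close? Its local sequence sets its rate far more than distance does. An apparent preference of JNK1 for serine may be part of that, but serine doesn't always win, so neighbouring residues likely play a role.

If your order tracks position, optimise spacing, and if it is intermediate, vary spacing and segments. If it tracks sequence, scale up the original and screen on a serine site within its linear phase.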